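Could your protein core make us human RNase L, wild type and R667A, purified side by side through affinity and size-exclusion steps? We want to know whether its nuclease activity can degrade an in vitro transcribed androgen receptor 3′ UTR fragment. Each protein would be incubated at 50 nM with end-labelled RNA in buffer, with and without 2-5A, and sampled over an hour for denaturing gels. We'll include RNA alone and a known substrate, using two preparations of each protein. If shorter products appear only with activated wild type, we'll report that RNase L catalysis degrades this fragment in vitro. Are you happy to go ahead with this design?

Suppose the gel shows shorter products only in the lanes containing wild type and 2-5A. My first alternative would be a nuclease carried through purification, since very little is needed to cut labelled RNA. But an ordinary contaminant would have no reason to depend on 2-5A, and it should also appear in R667A purified alongside. One unusually dirty batch is covered by having two preparations of each protein. A nuclease in the 2-5A stock would cut in the mutant-plus-activator lanes, while breakdown in the buffer would show with RNA alone. Because R667A disables cleavage while leaving the activator-binding region intact, dependence on both that residue and 2-5A points strongly to RNase L's own catalysis.

Could the result be real but overinterpreted? RNase L favours single-stranded UU and UA sites, so many RNAs would be cut at 50 nM enzyme, and a 3′ UTR fragment is likely to offer such sites. That would matter for a claim of selective recognition, or of androgen receptor regulation in cells. The proposed statement is only that the enzyme degrades this fragment in vitro, which needs no specificity comparison. End labelling reveals only the products that retain the label, but these are enough to demonstrate cleavage.

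Now suppose the fragment stays intact. Inactive protein, degraded activator or an unsuitable buffer could each explain that, but the known substrate would then survive too. If that substrate is cut and the fragment is not, I would have an interpretable negative under these conditions. Very rapid digestion might make intermediates hard to catch, yet the full-length band would visibly disappear, so it could not be mistaken for resistance. Sampling across an hour also gives slower cleavage a fair chance to show.

Each misleading outcome I can reasonably foresee would reveal itself in a lane already planned, and the conclusion is no broader than the evidence. I am happy to go ahead with both proteins and the assay as proposed.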